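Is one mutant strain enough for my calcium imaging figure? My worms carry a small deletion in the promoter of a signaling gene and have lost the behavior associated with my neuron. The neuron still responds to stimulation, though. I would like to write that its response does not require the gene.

That claim needs a true null imaged alongside your strain, since promoter mutants can lose behaviors while retaining cellular function. For example, AFD's late CO2 rise increases in the promoter mutant tax-2(p694) but vanishes in the null tax-2(ot25), with some response surviving in both. Measure every phase against its own baseline as (response − baseline)/baseline, or you could miss a selective loss. Check your sensor's promoter too, because tax-2 nulls reduce gcy-8 activity. Keep and genotype dim animals, then use longer exposures with matched controls.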